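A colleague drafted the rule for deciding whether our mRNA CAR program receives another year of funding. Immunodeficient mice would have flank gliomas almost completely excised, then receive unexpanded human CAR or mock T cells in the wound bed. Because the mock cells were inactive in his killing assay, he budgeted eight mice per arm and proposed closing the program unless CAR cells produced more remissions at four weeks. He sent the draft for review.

This rule could close a working program. Delivered locally onto so little tumor, unexpanded mock cells may clear roughly 80–100% of xenografts, leaving almost no room for improvement. Base the decision on days 2–8, before background regression takes hold. Image after surgery and every other day, then compare changes in log bioluminescence with same-donor mock cells. Keep remission secondary, and consider five days of expansion to lower background clearance. The evidence is thin, especially for this timing with unexpanded cells, so pilot each donor before fixing the window.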